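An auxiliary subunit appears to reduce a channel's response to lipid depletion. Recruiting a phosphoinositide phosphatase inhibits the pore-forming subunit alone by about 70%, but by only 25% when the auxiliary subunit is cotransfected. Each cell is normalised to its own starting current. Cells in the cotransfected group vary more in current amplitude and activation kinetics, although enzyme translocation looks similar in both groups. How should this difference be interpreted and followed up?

The likeliest explanation is that the subunit raises apparent PIP2 affinity, as KCNE1 does for KCNQ1, so residual lipid keeps channels open. However, the variable amplitudes and kinetics suggest uneven subunit incorporation, and 25% may average resistant complexes with ordinary, sensitive channels.

Start by plotting each cell's inhibition against its activation kinetics and starting current density. Clusters, or a trend with kinetics, would support mixed assembly. Then titrate auxiliary to pore DNA at 1:1, 3:1 and 5:1, holding total DNA constant and marking the subunit with a bicistronic fluorophore. A tandem construct is the fallback if variability persists.

Three other explanations deserve checking. The subunit may shift activation or raise open probability, hiding inhibition at a saturating test voltage, so compare full activation curves before and after depletion. Depletion might also differ, because translocation doesn't measure lipid loss, so confirm it with a PIP2 reporter. Finally, the enzyme can suppress sensitive channels before recruitment, so 25% may describe only the surviving current. This varies between setups, so compare each group's starting density with its own phosphatase-dead control, keeping cells with little current. Subtract blocker-insensitive current and compensate series resistance too, as both errors shrink apparent inhibition despite normalisation.

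For the direct test, apply roughly 1–100 µM diC8-PIP2 to inside-out patches, where a lower EC50 with the subunit would support higher apparent affinity. If patches are impractical, use graded Dr-VSP activation and look for slower inhibition and faster recovery. Neither method separates tighter binding from more efficient gating, so keep the word "apparent" when reporting it.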